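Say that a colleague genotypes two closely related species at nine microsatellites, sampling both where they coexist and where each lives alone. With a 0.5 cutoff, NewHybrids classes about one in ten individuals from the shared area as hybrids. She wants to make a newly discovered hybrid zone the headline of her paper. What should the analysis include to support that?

It needs a false-call rate, because so few markers can yield that many "hybrids" among entirely pure individuals. Whether hers do has to be measured. She should generate parental, F1, F2 and backcross genotypes from the single-species samples and run them under unchanged settings. The headline is justified if parental genotypes are hardly ever misclassified, the crosses are recognized, and her field proportion greatly exceeds the error as she adds or removes samples. Short of that, she should try a more stringent cutoff, write "putative hybrids", and settle their ancestry against pure references with thousands of SNPs.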